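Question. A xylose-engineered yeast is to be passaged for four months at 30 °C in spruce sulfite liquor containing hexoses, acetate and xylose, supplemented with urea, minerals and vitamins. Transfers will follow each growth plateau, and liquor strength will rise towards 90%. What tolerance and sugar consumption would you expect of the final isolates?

Model answer. The cells face heavy demands on a minimal diet. Under such conditions, a supporting nutrient can limit performance while fuel remains plentiful. Mouse muscle stretched in simple glucose and amino acid buffer, for instance, signals for growth without detectably making more protein, possibly for want of nutrients.

Here growth may cease before xylose, which is consumed last. Passaging would then probably reward only survival and quick starts. I would expect tolerant isolates that may leave xylose unused, wrongly suggesting that the strain cannot do better.

Most lines should instead receive 10 g/L yeast extract, restarting at OD600 0.1 or less. In acidic hardwood liquor, some isolates evolved this way consume xylose even with urea and minerals, but others grow poorly and spruce liquor may differ, so finish by screening for residual xylose in that cheap medium.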